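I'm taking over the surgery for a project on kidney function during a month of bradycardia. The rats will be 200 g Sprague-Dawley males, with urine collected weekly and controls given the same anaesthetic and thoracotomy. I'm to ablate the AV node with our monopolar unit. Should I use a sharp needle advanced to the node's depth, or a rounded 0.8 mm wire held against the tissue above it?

The obvious worry is that anaesthesia and surgery will themselves disturb the kidneys, but the controls go through both.

What separates my options is whether the electrode is enclosed by tissue while the current flows. Proteins denature onto hot metal and glue it in place. If the metal is buried, freeing it can take a piece of the surrounding wall along too.

In my case that wall holds back circulating blood. The needle looks more precise, yet it could cost me half or more of the rats within an hour. I'd then be describing renal adaptation in a few survivors, some of which might not even stay blocked.

So I favour the wire. A powered needle tends to stick and tear the heart on the way out, and this particular node is known to be reachable from the surface. I'll polish the end smooth, hold the right auricle back with a cotton swab, and settle the tip between the fat pad and the aorta without piercing the muscle or brushing the vessel. I'll stay with 0.8 mm, as a 2 mm tip usually contacts the aorta and causes a lethal bleed of its own. My starting dose will be 20 W for 5 seconds in coagulation mode. Laboratories haven't all found the same thing, so I'll run a pilot first, taking five-minute ECGs at one, two and four weeks and scoring every death as a failure.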